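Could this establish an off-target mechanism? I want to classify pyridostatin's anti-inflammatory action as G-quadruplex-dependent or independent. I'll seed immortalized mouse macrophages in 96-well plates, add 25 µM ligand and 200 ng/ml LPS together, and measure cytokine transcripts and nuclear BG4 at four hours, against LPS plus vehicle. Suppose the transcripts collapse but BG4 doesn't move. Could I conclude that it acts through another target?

Best answer: Your argument treats the absence of a mark at the end as proof that nothing happened earlier, in cells responding to two things at once. That is risky whenever the mark depends on an activity that the drug may interrupt. Hitting the target could then destroy the evidence of the hit.

Quadruplex formation is helped by transcription, which separates DNA strands. Stabilizing quadruplexes during the LPS response may halt that transcription, leaving few to stain by four hours. This is just a proposed mechanism, but your hypothetical result is what these macrophages actually do. Pyridostatin by itself raises BG4 signal, while adding LPS simultaneously or beforehand prevents the rise, and co-treated cells still lose most cytokine induction. You would be hunting for another target on grounds that exclude nothing.

Test stabilization separately, in unstimulated wells given vehicle or 25 µM pyridostatin for four hours. In three independent experiments, take the ratio of mean BG4 intensity per nucleus, ligand over vehicle, and keep your LPS pair alongside. A consistent rise without LPS won't prove that quadruplexes cause the cytokine change, so leave that classification open. Report that the ligand stabilizes quadruplexes in these cells at the working dose, citing the ligand-only comparison.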